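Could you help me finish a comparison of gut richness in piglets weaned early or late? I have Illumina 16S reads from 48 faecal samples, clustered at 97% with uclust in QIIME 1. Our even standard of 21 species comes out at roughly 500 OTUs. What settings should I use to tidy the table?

The usual move is to raise the abundance cutoff until the standard shows 21 OTUs, but its abundant members survive filtering that erases rare gut bacteria. Instead, drop OTUs with one or two reads, then provisionally those below 0.005% of all reads. Inspect piglet samples at neighbouring cutoffs, blind to weaning group, and go lower if credible, locally abundant OTUs disappear. If the standard remains several-fold too rich, check for chimeras and contamination and switch to UPARSE, mothur or a denoiser. These usually leave far fewer spurious sequences than uclust.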